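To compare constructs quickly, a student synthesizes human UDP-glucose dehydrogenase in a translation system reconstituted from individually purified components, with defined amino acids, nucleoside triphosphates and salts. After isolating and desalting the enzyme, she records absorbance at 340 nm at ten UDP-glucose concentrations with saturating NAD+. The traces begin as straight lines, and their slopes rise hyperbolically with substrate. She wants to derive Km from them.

Each UDP-glucose oxidized yields two NADH, so a 1 cm cuvette gives v = (dA340/dt)/(2 × 6,220). At steady state, the working fraction of enzyme is [S]/(Km + [S]), giving v = Vmax[S]/(Km + [S]).

This reasoning assumes uninhibited enzyme. Protein grown inside E. coli violates that assumption by carrying UDP-4-keto-xylose, and needs borate stripping. Her defined mixture contains neither that metabolite nor the pathway that makes it. She should therefore fit the early slopes by ordinary nonlinear regression and report the resulting Km, with no extra purification.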